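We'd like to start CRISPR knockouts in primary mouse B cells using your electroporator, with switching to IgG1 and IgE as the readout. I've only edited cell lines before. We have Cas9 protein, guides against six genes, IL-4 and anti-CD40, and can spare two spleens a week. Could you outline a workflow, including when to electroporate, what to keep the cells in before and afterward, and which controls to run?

I'd activate first and electroporate at 24 to 48 hours, since resting cells edit poorly. Isolate B cells by CD43 depletion (roughly 20 to 40 million per spleen). Culture at 0.5 million/mL in RPMI with 10% FBS, glutamine, 50 µM 2-mercaptoethanol, 1 µg/mL anti-CD40 and 20 ng/mL IL-4.

Per million washed cells, precomplex 40 pmol Cas9 with 100 pmol guide for 15 minutes. Start with the instrument's primary B cell settings, optimizing with a CD19 guide. Transfer immediately into warm, antibiotic-free stimulation medium with serum, then read switching and sequence indels three days later. Avoid hours-long serum-free rests, which can lower IgE while sparing IgG1, because serum glucocorticoids support IgE switching.

Include unpulsed, nontargeting and Aicda guide controls, ideally with two guides per gene and three mice. For IgE, block surface staining with unlabeled anti-IgE, then stain intracellularly, because CD23-bound IgE gives false positives.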